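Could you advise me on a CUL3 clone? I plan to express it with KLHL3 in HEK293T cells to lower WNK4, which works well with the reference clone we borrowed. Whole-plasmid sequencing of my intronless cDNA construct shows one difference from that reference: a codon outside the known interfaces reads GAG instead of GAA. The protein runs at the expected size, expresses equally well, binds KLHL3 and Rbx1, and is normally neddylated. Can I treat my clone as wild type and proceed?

Yes, you can. Normal assembly can be misleading when a cullin has an amino acid substitution, because even a conservative replacement may weaken the adaptor's binding to substrate. However, GAA and GAG both encode glutamate. Your plasmid makes the wild-type protein sequence, so there is no substituted residue to disturb recruitment.

A synonymous change can sometimes affect splicing or expression, but your construct is a cDNA and already gives the expected amount of full-length protein. You do not need recruitment pulldowns or a depletion panel to qualify it. Run the experiment in the ordinary way.

1. Record the silent change on the plasmid map and save the sequencing file, so that the next user knows the translation matches the reference.

2. Transfect WNK4 and KLHL3 with either empty vector or your CUL3 clone. Keep total DNA constant, and start from the amounts that worked with the borrowed plasmid.

3. Include a short CUL3 dose series, since DNA preparations differ in how well they transfect. Choose a dose that lowers WNK4 clearly while leaving a measurable band.

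4. Harvest all samples at the same time and at similar confluence. Blot for WNK4, CUL3, KLHL3 and a loading control, keeping exposures within the linear range.

5. Normalize WNK4 to the loading control and express it relative to the empty-vector sample. Repeat with independent transfections to see how much the effect varies.

6. If you intend to describe the decrease as degradation, add your usual turnover control, such as a cycloheximide chase or rescue by brief proteasome inhibition.

Should WNK4 fail to fall, look first at transfection efficiency, KLHL3 expression and the amount of WNK4 plasmid, since excess substrate can overwhelm the ligase. There is no reason to repair the codon, and you can describe the construct as encoding wild-type CUL3.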